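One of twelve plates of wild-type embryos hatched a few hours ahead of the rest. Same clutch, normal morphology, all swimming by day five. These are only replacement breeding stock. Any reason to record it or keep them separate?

No, there's no need to record it specially or keep them separate. Zebrafish normally hatch anywhere from about 48 to 72 hours after fertilisation, so a few hours is well within the usual spread. That plate may have sat in a slightly warmer spot or been jostled more, and hatching enzyme released by the first few can help their neighbours along. With one clutch split across twelve plates, a shared dish environment is a much likelier explanation than anything heritable.

Pool them with the rest, choose larvae with inflated swim bladders, and raise them at your usual density, with the normal record of parents, fertilisation date and numbers. Since these are replacement breeders, it's worth raising some from several other pairs too, if you aren't already, so the next generation isn't all siblings.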